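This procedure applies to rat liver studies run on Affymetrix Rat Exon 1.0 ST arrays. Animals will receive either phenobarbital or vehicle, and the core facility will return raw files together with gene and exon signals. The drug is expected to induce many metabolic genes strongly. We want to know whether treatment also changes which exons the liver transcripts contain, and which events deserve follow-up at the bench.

1. Record how the signals were produced, because processing alone can imitate splicing. On human exon arrays, IterPLIER genes combined with PLIER exons and an offset of 16 make induced genes appear to skip exons and repressed genes appear to include them. That is grounds for testing the rat pipeline before believing its calls.
2. Compute each splicing index as exon log2 change minus gene log2 change, drug versus vehicle.
3. Correlate the index with gene log2 change across exons. This is the key test, and magnitude is what counts, since tiny correlations can reach significance.
4. Count skipped and included calls within induced genes and within repressed genes. Pooling them can hide opposite biases.
5. Shelve the calls if the correlation nears -0.4 or is stronger and the majority flips with gene direction. Reprocess both levels with RMA, adding nothing to its log2 output, then repeat the test to see whether the human remedy carries over.
6. When the correlation is within about 0.1 of zero and counts are fairly even, retain the pipeline and send the leading events for RT-PCR.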